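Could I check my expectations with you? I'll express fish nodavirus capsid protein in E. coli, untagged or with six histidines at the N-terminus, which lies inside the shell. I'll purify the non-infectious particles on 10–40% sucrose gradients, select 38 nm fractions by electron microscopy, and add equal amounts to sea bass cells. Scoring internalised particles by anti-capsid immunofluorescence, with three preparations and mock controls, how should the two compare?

What the cells encounter is the outside of the particle, particularly the protruding domains formed by the C-terminal part of the capsid protein. Six histidines on an internal N-terminus should leave that surface unchanged, so any effect on uptake would have to be indirect.

The most plausible route is assembly. The basic N-terminal arm binds RNA and helps organise the shell, so a tag could alter packaging of bacterial RNA, stability or the yield of properly formed particles. However, the tag is short and leaves the basic residues in place, and you are selecting 38 nm particles from gradients before matching the amounts. Poorer assembly would therefore mainly cost you yield. To change uptake, the tagged particles would have to look normal yet fall apart or clump substantially in medium, and there is little reason to expect that. Transient exposure of the arm is possible, but histidines are mostly uncharged at culture pH and should add little cell binding.

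The other question is whether the staining reports both particles equally. Your anti-capsid antibody should see the same outer epitopes on each, so the tag is unlikely to change brightness. Surface-bound particles can be mistaken for internalised ones, and confocal sections or staining before and after permeabilisation will separate them. That would only mislead this comparison if the tag impaired entry while sparing attachment, which is unlikely given its position.

I would expect the two to be internalised to about the same extent, with similar proportions of positive cells, similar punctate cytoplasmic staining and only background in the mock controls. Any difference will probably lie within the variation among your three preparations. Provided you match the doses by capsid protein in the selected fractions, that result would support the conclusion that the N-terminal tag does not appreciably affect entry.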